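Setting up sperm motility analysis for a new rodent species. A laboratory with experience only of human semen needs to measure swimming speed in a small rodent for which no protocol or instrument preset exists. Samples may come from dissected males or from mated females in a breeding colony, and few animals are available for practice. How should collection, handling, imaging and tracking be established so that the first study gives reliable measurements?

Start from a mouse protocol, and practise on surplus laboratory mice before using your own species. Establish the method on cauda epididymal sperm from mature males in breeding condition, since these samples are the cleanest.

Nick each cauda in 0.5 to 1 mL of HEPES-buffered HTF with 4 mg/mL BSA at 37°C and allow 10 minutes for swim-out. Dilute to about 2 million/mL using wide-bore tips, and avoid centrifuging or vortexing, because rodent sperm are fragile. Measure sperm length, and use warmed 100 µm chambers, as human 10 to 20 µm chambers restrict long tails.

Record one-second clips under 10x phase contrast at 60 frames per second or more, preferably 100, calibrated with a stage micrometer. Aim for 200 motile cells across two loadings. Human presets can miss hooked heads and break fast tracks, so adjust head size and maximum step distance, then check 30 to 50 tracks by hand.

Use the first two or three males to compare media and record at 10, 30 and 60 minutes. Save the raw videos, then fix the timing and settings, and treat each animal as one replicate.

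Analyse samples from mated females separately, at a short, fixed interval after mating. Check for heads stuck to glass or mucus, which falsely lower speed. In mice, ejaculated sperm often stick to glass despite BSA, while epididymal sperm rarely do. Your species may differ, so split the first fresh uterine sample between plain glass and glass coated with a dried film of 0.5 to 1% agarose, aiming for about 10% or fewer attached. Measure speed from free swimmers and report the attached fraction.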